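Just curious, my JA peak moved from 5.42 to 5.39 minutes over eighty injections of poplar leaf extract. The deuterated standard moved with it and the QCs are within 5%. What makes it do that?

A shift of 0.03 minutes is under two seconds, which is normal over eighty injections. Most likely a little leaf matrix has coated the column and slightly changed its retention. Small changes in column temperature or mobile phase composition do the same. A steady creep suggests matrix or solvent, while wandering back and forth suggests temperature.

Nothing needs fixing. The deuterated standard moved with your JA and the QCs are within 5%, so your quantification is holding up.

Give the column its usual high organic wash after the batch and carry on. If you later see rising pressure, broader peaks or drift beyond about 0.1 minutes, start with fresh mobile phase and a new guard cartridge.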